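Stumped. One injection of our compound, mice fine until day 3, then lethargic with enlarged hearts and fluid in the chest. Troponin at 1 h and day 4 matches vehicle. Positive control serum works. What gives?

My best bet is that your two bleeds straddled the troponin peak. One hour can be too early for release, and troponin can be high while the mice look fine, then normal by day 4 despite lasting damage. The big hearts and effusions suggest heart failure following that earlier damage.

I'd consider these explanations, in order:

1. You missed the window. Sample at 4, 8, 24, 48 and 72 hours, with three or four mice per time point and matched vehicle controls. If you can only manage two times, take 24 and 48 hours. The pattern varies between models and labs, and the rise may or may not last to 48 hours, so confirm it for your compound before settling on one time. Stagger the bleeds across animals to respect volume limits, and avoid cardiac puncture, which can raise troponin artificially.

2. The heart is failing without much cell death. Mitochondrial toxicity or impaired contractility can do this with little troponin release. Echo at baseline and on days 1 to 3, plus NT-proBNP or ventricular Nppb expression, would be better readouts.

3. The fluid comes from vascular leak or kidney injury, with the heart affected secondarily. Check serum albumin, creatinine and urine protein. Protein-rich chest fluid favors leak or inflammation, while a low-protein fluid fits heart failure or low albumin.

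The quickest first look is H&E on any day 4 hearts you kept. Necrotic fibers with macrophages point to a missed peak, whereas vacuolated but intact cells favor the second explanation. Injured mouse hearts can look normal on H&E and early echo, though, so fix some tissue in glutaraldehyde for electron microscopy next time. Normal myocardium with preserved function on echo should send you toward the third if the troponin time course is also flat.

Your positive control makes outright assay failure unlikely. If the histology shows necrosis but the full time course stays flat, spike that control into treated serum to check recovery, then move to a high-sensitivity assay.

Next time, normalize heart weight to tibia length, since retained fluid distorts body weight, and weigh the lungs wet and dry. Add a lower dose and check the mice at least twice daily from day 2, with labored breathing as a humane endpoint. Mice with effusions tolerate anesthesia poorly, so do the echo before they become lethargic.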